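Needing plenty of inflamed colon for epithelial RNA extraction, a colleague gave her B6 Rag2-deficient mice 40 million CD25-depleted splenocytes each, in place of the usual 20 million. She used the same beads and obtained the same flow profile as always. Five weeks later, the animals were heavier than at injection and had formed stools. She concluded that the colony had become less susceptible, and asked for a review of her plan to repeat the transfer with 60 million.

The increase itself probably prevented disease. Forty million splenocytes deliver about 6 million conventional CD4 cells, enough to rebuild regulatory T cells when B cells and residual CD25−Foxp3+ cells accompany them. Unchanged percentages conceal this. She should multiply viable count by the CD4+CD25− fraction and aim for 3 million, roughly 20 million splenocytes, or remove B cells before going higher. The threshold is poorly mapped, so she should run both doses together with day 28 histology. Her current mice need histology too, because weight gain can hide colitis.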